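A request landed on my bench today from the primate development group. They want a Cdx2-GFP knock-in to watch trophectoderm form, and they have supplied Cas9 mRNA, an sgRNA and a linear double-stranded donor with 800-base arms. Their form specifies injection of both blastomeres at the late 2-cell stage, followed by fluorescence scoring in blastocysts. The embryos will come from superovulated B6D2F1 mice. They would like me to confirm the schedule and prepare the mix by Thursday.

The injection stage that gives the most knock-in embryos depends on the species. Late 2-cell injection is favorable in mice, possibly because a long G2 phase coincides with open chromatin. Trouble arises when that timing is carried into cynomolgus embryos, where zygotes do best and injection after cleavage costs much of the yield. These embryos are B6D2F1 mice, so that concern does not apply. I can expect roughly twice the zygote rate, and I will approve the schedule as written.

First, I will book the microscope for 45–48 hours after hCG and check that the embryos have two healthy blastomeres before injecting each one.

Next comes the mix. I need 100 ng/µl of Cas9 mRNA, 50 ng/µl of sgRNA and 100 ng/µl of their donor. I will also put in 100 ng/µl of CasRx mRNA and three or four Polq guides, each at 50 ng/µl. Lowering Polq reduces competition from microhomology-mediated end joining and combines well with 2-cell injection in mice. It often about doubles knock-in, though some loci respond little. I see no reason to substitute siRNA, which is unreliable for lowering Polq in these embryos. Ku70 and Rad52 can stay untouched, since targeting them gives erratic benefits and suppressing all three harms development.

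Then I will check the benefit at Cdx2. Half of each batch will get control guides, and I will make within-batch comparisons on at least three injection days. A few embryos will go to quantitative RT-PCR to confirm the knockdown.

Finally, I will count green blastocysts against the total injected, so that any toxicity shows, and sequence across both ends of the insert. Those reads cannot establish safety elsewhere in the genome, where evidence remains sparse. I can tell the group that their 2-cell session is going ahead.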